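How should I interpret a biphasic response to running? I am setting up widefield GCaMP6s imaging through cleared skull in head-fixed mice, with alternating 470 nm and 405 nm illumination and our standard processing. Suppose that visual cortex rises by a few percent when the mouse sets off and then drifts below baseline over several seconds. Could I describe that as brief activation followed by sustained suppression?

That shape alone would not justify it. Plain GFP under cleared skull also brightens quickly at running onset and then slowly dims, probably because light absorption by blood changes. You could overstate the activation and report suppression that does not exist.

Get two or three GFP-only mice with the same preparation, expression pattern, optics and running behavior. Put them through your exact pipeline, and plot regional onset averages before and after the 405 nm correction. That reference may leave the artifact behind. The evidence for such a failure is thin, and these plots will tell you whether it happens on your rig.

If you can still change the surgery, use glass in both groups. It removes most of the fast artifact, although the slow decline survives.

If corrected GFP is flat or much smaller than GCaMP both early and late, keep your processing and report both phases as calcium changes. If it is comparable in one phase, withhold that claim and try a GFP-calibrated correction, testing it on GFP mice that were not used to fit it.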